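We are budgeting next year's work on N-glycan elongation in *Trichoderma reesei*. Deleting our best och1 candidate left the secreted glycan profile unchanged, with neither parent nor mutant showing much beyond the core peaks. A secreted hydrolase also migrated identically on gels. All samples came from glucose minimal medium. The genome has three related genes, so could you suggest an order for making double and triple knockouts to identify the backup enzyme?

Most people would rank the relatives by similarity and delete the closest first. However, your parent shows no elongated glycans, so even a triple knockout could look unchanged. A gel of one protein from the same cultures cannot settle the matter.

Spend first on finding conditions in which the parent elongates its glycans. *Aspergillus fumigatus* makes detectable Och1 products in Sabouraud broth and none in minimal medium. That may not carry over to *Trichoderma*, so screen both alongside other broths at your usual growth temperature.

Test the parent, your existing mutant and a complemented mutant with a constitutive promoter. Track medium-derived glycans with cell-free blanks from the same batches. Profile the whole secretome, including the region far above Man9, and seek parental peaks that mutant and blank lack and complementation brings back.

Finding them may make further knockouts unnecessary. Peaks confined to the constitutive strain show that the enzyme functions, so keep searching for inducing conditions. Budget for multiple deletions if all three strains still match after you have verified expression, especially if they all make elongated glycans.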